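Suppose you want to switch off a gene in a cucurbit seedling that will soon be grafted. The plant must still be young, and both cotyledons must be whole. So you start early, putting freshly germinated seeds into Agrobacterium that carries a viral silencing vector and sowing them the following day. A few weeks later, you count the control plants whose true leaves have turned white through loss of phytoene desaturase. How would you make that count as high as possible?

Your best move is probably to use fewer bacteria than you expect. Most of you learned an OD600 of about 1.0 for infiltrating leaves. A seed bathed for a whole day responds differently: silencing climbs to an early peak and then drops as the suspension gets thicker. In bottle gourd, that can be the difference between most of a tray and a small minority. We suspect stress or plant defences, but we do not know.

So resuspend your cells in 10 mM MES, 10 mM magnesium chloride and 100 µM acetosyringone, and bring them to 0.4. If the stock is at 2.0, that is one part stock to four parts buffer. Soak for a day and sow. Leave the pump and the detergent on the shelf, because the soak can be enough.

The evidence behind that exact number is narrow. With an unfamiliar variety, replicate five densities from 0.2 to 1.0, each with an empty-vector control, and keep the one yielding the most usable silenced plants per seed. Then use RT-qPCR, when you would graft, to learn how much transcript remains.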